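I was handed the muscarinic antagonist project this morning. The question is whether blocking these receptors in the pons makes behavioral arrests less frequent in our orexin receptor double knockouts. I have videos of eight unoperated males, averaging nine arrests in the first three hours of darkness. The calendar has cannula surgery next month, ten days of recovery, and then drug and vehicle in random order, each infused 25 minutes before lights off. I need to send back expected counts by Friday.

I can't put nine in the vehicle column. The implant and a recent infusion together can cut arrests roughly twentyfold, leaving about 0.45 per session. Most control videos would be empty, so even an effective antagonist would look useless. Intraperitoneal saline would spare the baseline, but that isn't our route.

I'll submit 0.45, bracketed by 0.18 and 0.9, and explain that eight mice could reveal only a large increase. Since that estimate has little evidence behind it, I'll record pilots after recovery and again after vehicle. If it holds, we must raise the vehicle rate before testing suppression.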